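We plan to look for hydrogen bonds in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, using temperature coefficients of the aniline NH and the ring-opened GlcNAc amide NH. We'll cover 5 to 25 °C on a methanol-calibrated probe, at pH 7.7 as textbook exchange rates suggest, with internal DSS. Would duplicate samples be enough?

Most people would ask about temperature accuracy, but your probe calibration covers that. I'm more concerned that a working condition comes from the behaviour of other molecules. Such predictions quietly assume that yours is typical. Microscopists who apply other dyes' steep bleaching law to fixed DAPI, a DNA stain, can overestimate the cost of raising two-photon laser power, though nobody knows why it differs.

Your textbook rates put the pH too low. The aniline NH probably still exchanges through protonation at 7.7, and warming could blur it further. Replicates would then merely repeat a poorly defined slope.

The reported optimum for observing both protons is pH 9.4, where the amide remains useful despite generic predictions. Before committing duplicates, take one sample from pH 6 to 10, with close steps above 8.5, at both ends of your temperature range. Pick the pH where the weaker NH is clearest. Compare proton and carbon shifts with those at pH 6 to see whether the conformation carries over, then run your duplicates at the chosen pH, adding more if their slopes disagree.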